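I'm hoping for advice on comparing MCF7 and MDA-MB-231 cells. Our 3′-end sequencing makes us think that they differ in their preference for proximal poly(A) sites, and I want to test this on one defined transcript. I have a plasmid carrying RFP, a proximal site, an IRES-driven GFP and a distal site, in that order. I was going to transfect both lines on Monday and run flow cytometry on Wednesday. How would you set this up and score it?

The most important change is to integrate the reporter with piggyBac before comparing the lines. On Wednesday you would be measuring free plasmid, which can behave similarly in lines whose own genes differ. It may still rank sites correctly and respond to an inhibitor, so those controls would not warn you. Chromatin, elongation rate or copy number might be responsible, but the cause is untested, so don't rely on lowering the DNA dose or matching expression.

1. Use a weak proximal site and a strong distal one. Expect long transcripts to be a small minority even then, so check that GFP is measurable.
2. Place the cassette under a doxycycline-inducible promoter between piggyBac repeats, and provide rtTA and a selection marker. Make a matching control with the proximal site deleted.
3. Co-transfect with transposase, establishing three independent polyclonal pools for each construct in each line. Pools average over insertion sites.
4. Select and passage for about two weeks. Keep an unselected culture transfected without transposase alongside. When doxycycline no longer makes it fluoresce, free plasmid has cleared.
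5. Induce both lines together and run flow at about 48 hours, after confirming in a 24–72 hour pilot that the ratio has settled.
6. Take median log2(RFP/GFP) among RFP-positive cells and subtract the same line's control value to allow for translation differences. A larger score means more proximal usage. Use pools as your replicates.
7. Compare the direction with your sequencing data. Include intronic sites, where a bias may be clearer than within 3′UTRs.
8. If you want further support, titrate JTE-607 from 0.1 to 10 µM. The ratio should fall more steeply in the line with greater processing activity.

This advice rests on little evidence, and I can't predict how much integration will change your result. That makes the comparison with your endogenous genes especially valuable.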